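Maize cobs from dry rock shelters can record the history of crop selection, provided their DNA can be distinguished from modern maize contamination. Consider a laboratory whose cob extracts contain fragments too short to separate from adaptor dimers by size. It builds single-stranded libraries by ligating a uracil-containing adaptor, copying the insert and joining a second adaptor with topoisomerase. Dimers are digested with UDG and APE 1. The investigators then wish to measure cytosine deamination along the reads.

This cleanup can alter the quantity being measured. UDG recognises uracil in the maize strand too, and the copy offers no assured protection because it remains incomplete until fill-in. The 3′ C-to-T rise may vanish although 5′ damage, yield and mapping rate appear ordinary.

The remedy is to suppress dimers without digestion. Use a short, HPLC-purified, 5′-phosphorylated first adaptor in which a dSpacer, a stable abasic analogue, takes the place of the uracil near the 5′ end. Ligate, copy with Taq, join the second adaptor and purify. Leave out UDG and APE 1, fill the nick in the PCR mix at 72°C for five minutes before denaturing, and amplify with a uracil-tolerant polymerase.

Separate plots of the two ends should now both show rising C-to-T. The cost is weaker dimer suppression when template is very scarce, which a blank and a dilution series will reveal.

Evidence for the loss is limited to one topoisomerase protocol. Designs that give the copy both adaptors before digestion may escape it, but should be checked with treated and untreated aliquots.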